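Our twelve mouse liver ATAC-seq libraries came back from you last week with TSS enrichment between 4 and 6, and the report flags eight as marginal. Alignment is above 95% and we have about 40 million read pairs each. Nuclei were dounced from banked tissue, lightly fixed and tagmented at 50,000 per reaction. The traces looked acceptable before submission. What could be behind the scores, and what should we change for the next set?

My best bet is background DNA from damaged nuclei, with fixation next. Your alignment and depth are fine, so more sequencing won't help, and traces can look normal despite high background.

1. Frozen liver releases debris and free chromatin, which Tn5 readily tags. Dounce straight from frozen in cold buffer, filter, purify over iodixanol and use Omni-ATAC conditions.
2. Fixation may be limiting access or DNA recovery. Omit it if possible, or use 0.1% formaldehyde for five minutes and quench. Reverse crosslinks after tagmentation, overnight at 65°C with SDS and proteinase K, before cleanup. If you keep fixation, try tagmenting at 55°C alongside 37°C. After 1% formaldehyde, the hotter reaction can raise TSS enrichment, at the cost of more mitochondrial reads and slightly less enhancer coverage, though lightly fixed liver may respond differently. Keep unfixed nuclei at 37°C, since heat lowers their enrichment.
3. The Tn5 ratio may be off, since debris distorts counts and many hepatocytes are polyploid. Count with DAPI and compare 25,000 with 50,000 nuclei.

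First, run a good public liver dataset through the same pipeline, because TSS scores depend on the annotation. Check duplication too, since high nuclear duplication suggests poor recovery.

Then split one liver into fixed and unfixed preparations, each with and without the gradient, inspect the nuclei, tagment the fixed ones at both temperatures and sequence about five million pairs each. Whichever change lifts the score identifies the cause. If none does, include fresh liver to test whether the banked tissue has deteriorated.

The existing libraries may still reveal large differences, provided the fraction of reads in peaks approaches 0.2 and quality doesn't track your experimental groups.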